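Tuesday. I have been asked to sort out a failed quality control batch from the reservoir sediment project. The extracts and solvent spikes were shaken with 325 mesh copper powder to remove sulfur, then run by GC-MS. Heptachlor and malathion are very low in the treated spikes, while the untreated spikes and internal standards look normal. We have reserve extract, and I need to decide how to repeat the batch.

My first thought is that the copper degraded them. Would that be blaming it unfairly? It could be with coarse, acid-activated, well-rinsed granules, which generally leave most of these pesticides intact in solvent. But 325 mesh is fine powder, exactly what the warning in EPA Method 3660B concerns, and the normal untreated spikes place the loss in the cleanup.

The ordinary reading stands. I will flag the affected results, treat the reserve extracts with the method's tetrabutylammonium sulfite option, and check a fresh spike and blank before reporting anything.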